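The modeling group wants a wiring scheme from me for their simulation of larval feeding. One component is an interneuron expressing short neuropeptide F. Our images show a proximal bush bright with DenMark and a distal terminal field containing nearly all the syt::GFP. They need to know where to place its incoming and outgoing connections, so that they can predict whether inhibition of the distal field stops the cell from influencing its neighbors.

Ordinarily I would put inputs on DenMark and outputs on syt::GFP, but that could erase a local output route and decide their prediction in advance. In peptide-producing neurons, syt::GFP may chiefly report dense-core vesicles. A blazing terminal field can coexist with undetected clear-vesicle synapses in the bush.

The scheme needs three separate entries per compartment: input, synaptic output and peptide release. To fill them, I will request nsyb::GFP and peptide immunostaining, with single-cell tracing to establish who owns each branch. Proximal nsyb::GFP puncta alongside DenMark, without peptide, would suggest two-way synaptic traffic. DenMark alone, after both reporters are tested, would support input. Any disputed output then goes to immunogold electron microscopy on serial sections, where I require a presynaptic vesicle cluster or dense bar across from a postsynaptic thickening.

For now, they should simulate the cell with and without proximal output. The concern rests on one class of neurons and may not apply to ours. Even finding a few synapses would leave their share unknown, so that weight should remain adjustable.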